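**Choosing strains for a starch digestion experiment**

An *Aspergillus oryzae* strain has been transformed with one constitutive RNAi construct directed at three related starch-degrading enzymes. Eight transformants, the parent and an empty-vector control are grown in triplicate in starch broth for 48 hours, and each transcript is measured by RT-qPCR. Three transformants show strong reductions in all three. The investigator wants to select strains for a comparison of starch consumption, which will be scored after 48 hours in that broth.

The usual practice is to select the best-silenced strains in culture, which can mislead when the phenotype is scored somewhere else. In a host or on another substrate, silenced genes may recover or exceed wild-type levels. Here, however, transcripts and starch consumption are measured in the same broth at the same age, so the existing screen is sufficient. The investigator should proceed with the three transformants in which every target is low, confirm knockdown in the assay flasks, and check that the independent strains agree in their starch consumption.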